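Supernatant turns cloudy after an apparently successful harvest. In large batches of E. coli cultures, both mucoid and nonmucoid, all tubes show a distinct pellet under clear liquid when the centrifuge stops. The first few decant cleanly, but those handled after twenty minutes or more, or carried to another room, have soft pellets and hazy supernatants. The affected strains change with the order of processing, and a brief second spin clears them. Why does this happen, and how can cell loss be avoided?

The pellets are most likely loosening and resuspending while they wait. Once the rotor stops, nothing keeps them packed, and the pellet on the tube wall gradually slumps, helped by warming and the jolts of being carried. Because the haze follows processing order and clears with another spin, it points to handling and intact cells, rather than lysis or a strain difference.

Spin only as many tubes as you can decant within about five minutes, usually four to six, and keep the remaining cultures on ice. Decant beside the centrifuge in one smooth movement, with the pellet on the upper side, and carry the samples elsewhere only after separating them. If a batch gets delayed, spin it again for five minutes before pouring.

Around 5,000 × g for 10 to 15 minutes at 4°C, with gentle braking, suits most strains. Mucoid pellets pack less firmly, so give those 10,000 to 15,000 × g for 20 minutes if the tubes and rotor allow it, and pipette off the liquid, leaving a little behind.

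To confirm the fix, compare the OD600 of the first and last supernatants against fresh medium. Both should be close to zero. Any hazy supernatants you have kept can be respun and the recovered cells pooled with their original pellets.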